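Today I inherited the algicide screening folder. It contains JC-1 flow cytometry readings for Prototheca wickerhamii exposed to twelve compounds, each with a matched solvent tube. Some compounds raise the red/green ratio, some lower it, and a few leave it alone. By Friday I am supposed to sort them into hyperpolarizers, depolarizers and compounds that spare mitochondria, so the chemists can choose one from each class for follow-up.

All three classes assume that the ratio follows potential, and I see no uncoupler tube to show that it does. In this alga, CCCP can push the ratio upward when it should be depolarizing the cells. My "hyperpolarizers" could therefore include depolarizers. Swapping the labels would be no safer, because the signal might reflect dye uptake, efflux or aggregation. The reversal rests on little evidence, so I need to find out what our strain and protocol do.

My priority is a new run with solvent, compounds and several CCCP concentrations, all stained identically. Treated cells without dye will give me backgrounds. From corrected signals I will calculate R = red/green, then F = R(treated)/R(solvent) within each replicate, and I will also plot red and green individually.

I will read CCCP before any compound. If its F is clearly under 1, the conventional reading is provisionally usable. If it sits around or over 1, no compound gets a direction, even one that matches CCCP exactly.

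Next I want propidium iodide and DCFH-DA on separate aliquots, at the screening dose and time. Extra oxidation would make a mitochondrial effect more believable, while leaky membranes could change staining on their own. I will request electron microscopy if it is available, particularly for the unchanged group, since a flat ratio can conceal structural injury. None of these supplies direction. For that I need a second potential-sensitive probe that responds properly to its own uncoupler control.

Unless that is finished by Friday, the chemists will get ratio changes without mechanistic classes. My note will say that the assay was unvalidated and has behaved paradoxically in this species. If CCCP comes back elevated, I will explain that the increases may reflect mitochondrial perturbation but do not establish whether or how potential changed.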